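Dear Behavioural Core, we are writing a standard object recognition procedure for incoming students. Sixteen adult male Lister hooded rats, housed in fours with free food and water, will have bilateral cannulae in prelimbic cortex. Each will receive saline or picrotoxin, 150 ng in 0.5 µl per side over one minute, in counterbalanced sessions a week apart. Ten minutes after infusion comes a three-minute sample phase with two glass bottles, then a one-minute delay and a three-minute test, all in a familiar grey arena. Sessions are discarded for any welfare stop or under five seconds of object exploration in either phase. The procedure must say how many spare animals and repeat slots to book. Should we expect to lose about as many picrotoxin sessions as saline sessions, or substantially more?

The first thing that could cost you picrotoxin sessions is seizures, since it blocks GABA-A inhibition and enough of it in cortex is convulsant. But you are giving 150 ng per side locally, in a small volume over a minute. That is a modest amount for medial prefrontal cortex, in a range I would expect to disinhibit without causing convulsions. An occasional reaction is possible, but that doesn't justify forecasting frequent welfare stops.

Could the rats instead be too distracted or active to explore? Both phases fall between ten and seventeen minutes after infusion, when the drug should be acting, and prefrontal disinhibition can alter attention and locomotion. Your threshold, though, is only five seconds out of 180. Lister hooded rats typically explore objects for tens of seconds, so even halving an assumed 30 seconds leaves a wide margin. A rat that explores but no longer prefers the novel object gives you a result, and you keep that session.

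I would also consider whether anything puts them near the threshold to begin with. They are group housed and the arena is familiar, which argues against freezing, and free feeding is no obstacle in a task that needs no food reward. Interest may fall on the second session, but the week's gap limits that and counterbalancing shares it between treatments. A week also makes drug carryover unlikely, and a single picrotoxin exposure gives little scope for kindling.

That leaves blocked cannulae, loose head caps and the occasional uninterested rat, none of which should favour either treatment. If I assume an ordinary loss rate of about 10% for booking purposes, that is three or four of your 32 sessions.

I would expect you to lose about as many picrotoxin sessions as saline sessions, and few of either. I am fairly confident of that, though less sure of the absolute rate. Book two spare animals and four repeat slots, available to either treatment.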